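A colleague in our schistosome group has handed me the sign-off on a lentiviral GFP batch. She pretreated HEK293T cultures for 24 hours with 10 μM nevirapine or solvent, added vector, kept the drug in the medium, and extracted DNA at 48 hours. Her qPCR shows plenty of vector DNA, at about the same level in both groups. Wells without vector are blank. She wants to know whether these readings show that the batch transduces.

An unchanged signal under antiretrovirals can accompany real integration in intact schistosomula, possibly because the drugs never reach their target inside the worm. But this DNA came from HEK293T cells. They are human cells in which nevirapine readily blocks reverse transcription by standard HIV-1-based vectors. The usual interpretation applies: genuine transduction should give a signal that drops sharply with the drug. Hers did not, so these readings do not demonstrate transduction.

My first suspect is plasmid carried over from vector preparation, which would amplify equally in both groups. A bad drug aliquot is also possible. I will repeat the ordinary inhibitor test with both in mind.

1. I will check her dilution and prepare fresh nevirapine, since the comparison depends on having active drug at the intended concentration.
2. I will treat the vector with DNase to reduce free plasmid.
3. I will seed replicate wells evenly and pretreat them with 10 μM nevirapine or matched solvent. Each condition will receive the new batch, a batch known to work, or no vector.
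4. I will maintain the drug through medium changes, check that the cells remain healthy, and wash them well before harvesting at 48 hours.
5. I will measure late vector cDNA and divide its copies by those of a host reference gene. Dividing the treated value by the solvent value then gives the fraction of signal that resists the drug.

If the known batch is inhibited and the new one is not, the drug works and the new signal is probably mostly carryover. If neither is inhibited, I will troubleshoot the drug and the assay. If the new batch gives a clear signal that falls close to background with nevirapine, I will accept that it enters these cells and reverse transcribes, and I will check GFP for expression. The sign-off waits for that drop.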